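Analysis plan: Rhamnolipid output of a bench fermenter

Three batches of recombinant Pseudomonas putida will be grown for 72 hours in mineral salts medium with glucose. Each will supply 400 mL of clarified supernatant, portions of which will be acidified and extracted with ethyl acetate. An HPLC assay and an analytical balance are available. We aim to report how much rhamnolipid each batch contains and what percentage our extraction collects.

The primary endpoint will be recovery in the organic phase. Disappearance from the water is unsuitable because it can exceed 98% even when much of the product never enters the solvent, apparently lodging in a protein-rich layer between the liquids. Both strong acidification and insufficient acid enlarge this interphase.

After reserving starting material, we will bring 25 mL portions to pH 3.0 with HCl, reversing any overshoot with NaOH. Each will receive 5 mL of ethyl acetate, be shaken at about 250 rpm for 30 minutes at room temperature, and be centrifuged. We will grade and retain the interphase and measure both liquid volumes, as some solvent dissolves in water.

HPLC concentration multiplied by volume will give the starting (S), aqueous (A) and organic (O) masses. We will report recovery as O/S, removal as (S − A)/S, and their difference as an indirect estimate of trapped product.

Support for pH 3 is limited to one culture system. We will therefore first extract triplicates at pH 2, 3, 4 and 5, and substitute another value if it gives higher recovery and a cleaner boundary.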